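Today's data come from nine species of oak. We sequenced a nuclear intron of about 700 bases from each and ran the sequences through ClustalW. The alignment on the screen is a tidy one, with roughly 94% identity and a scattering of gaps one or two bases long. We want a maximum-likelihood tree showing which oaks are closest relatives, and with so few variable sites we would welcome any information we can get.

Those columns arose when ClustalW guessed at homology, sometimes squeezing unrelated bases together to save a gap. A column-by-column indel model believes every guess and invents histories to fit. Even at 94% identity, that can erase its whole topological advantage. So treat gaps as missing for the branching order, expecting a slight edge. For relative branch lengths, the indel model may remain about a tenth better. The evidence is narrow, so check by simulating oak-like families, stripping their gaps, realigning with ClustalW, and scoring both methods against the known trees.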